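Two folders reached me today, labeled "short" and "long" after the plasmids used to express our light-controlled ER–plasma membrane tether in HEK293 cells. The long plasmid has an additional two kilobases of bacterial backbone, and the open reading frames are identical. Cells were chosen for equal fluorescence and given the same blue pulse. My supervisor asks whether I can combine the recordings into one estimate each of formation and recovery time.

These recordings arise when light makes partners on two membranes bind, drawing the ER against the cell surface in patches that disperse in darkness. The length of that protein bridge matters. With a longer rigid spacer, patches appear sooner, spread further, fade later and leave more behind, so pooling different spacers would blur distinct behaviors.

Here, however, "long" describes only the DNA backbone. Both plasmids make the same proteins, and expression and illumination match. I will pool the recordings.

For every cell, I will extract contact area fraction from the plasma membrane channel using a top-hat filter followed by Otsu's threshold, omitting pre-existing internal puncta. I will fit the rise with A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and the decline with A(t) = P + (A_peak − P)exp(−k_off·t), where A₀ is the resting value and P is a fitted plateau. Each half-time is ln2 divided by its rate constant. I will keep the folder labels for ordinary batch checks and report the combined estimates with their spread across imaging days.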